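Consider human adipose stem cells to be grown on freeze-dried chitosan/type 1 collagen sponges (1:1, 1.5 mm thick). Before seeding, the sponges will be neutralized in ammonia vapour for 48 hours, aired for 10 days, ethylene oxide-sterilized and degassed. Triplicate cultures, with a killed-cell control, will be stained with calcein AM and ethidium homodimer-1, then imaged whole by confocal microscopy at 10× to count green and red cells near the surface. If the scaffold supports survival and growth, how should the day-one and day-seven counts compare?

I'll start with what makes each colour. Green requires esterases to cleave calcein AM and an intact membrane to retain the product. Red appears when ethidium homodimer crosses a damaged membrane and binds nucleic acid. Could the sponge imitate either? Collagen does autofluoresce, but mostly under ultraviolet or violet excitation, and it is usually dim beside calcein-loaded cells. There is also no glutaraldehyde cross-linking here to brighten it. Chitosan can add background and take up some stain, so I wouldn't be surprised to see pore walls, particularly in red.

To change the counts, though, that background would have to resemble or conceal many cells. Confocal sectioning at 10× should distinguish continuous walls from bright cell bodies and compact nuclei, although a few dead nuclei against a wall might be missed. If nothing survived, I would see the lattice and red nuclei, with no bright green cells. The killed control shows exactly that case and checks that dead nuclei are visible against this material. A static scaffold background also wouldn't produce a growing population of spread green cells.

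I also wonder whether the surface represents the culture. Cells can migrate below the imaging depth, and dead cells can wash away, so the count may understate growth and somewhat flatter viability. Inward migration would have to offset nearly all of six days' proliferation to flatten the trend, which seems unlikely when the surface has the best supply of oxygen and nutrients.

If the scaffold supports survival and growth, I expect clearly more green cells on day seven than on day one, probably more spread and clustered along the pore walls. Red cells should remain a small minority at both times, with the live fraction staying high or rising slightly. That would support survival and growth in the imaged region near the surface.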